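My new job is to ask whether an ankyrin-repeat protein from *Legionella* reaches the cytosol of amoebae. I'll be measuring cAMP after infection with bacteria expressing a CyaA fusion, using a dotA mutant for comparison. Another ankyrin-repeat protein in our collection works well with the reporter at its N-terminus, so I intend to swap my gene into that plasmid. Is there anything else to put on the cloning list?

I need a second plasmid with CyaA at the C-terminus. Type IV effectors that share a domain can give their best signals with the reporter at opposite ends. This is known in Brucella, and although it may not extend to Legionella, it is reason enough not to let a relative choose my design. I'll blot both fusions and test each in wild type and the dotA mutant. A single negative will be inconclusive even if the protein is expressed. If either fusion raises cAMP above background and that signal clearly falls in the mutant, I'll count it as evidence of delivery.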